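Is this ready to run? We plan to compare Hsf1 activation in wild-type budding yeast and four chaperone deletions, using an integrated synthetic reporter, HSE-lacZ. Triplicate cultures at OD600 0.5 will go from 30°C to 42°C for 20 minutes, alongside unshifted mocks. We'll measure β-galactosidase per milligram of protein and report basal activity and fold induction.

Slow mutants may yield less extract, but normalizing to protein handles that. You are also trusting one output to speak for a regulator, which can mislead when it is proved with one stimulus and used for another. HSE-lacZ can catch peroxide and largely miss starvation, with tagged Hsp26 and Btn2 reversed, probably because those stresses favor different promoters. Results across labs are uneven, so a project on those stresses should check both types against each.

Your only stress, however, is heat, applied to exponential cells. Under those conditions all three respond strongly, and any one should suffice. There is no change of stimulus to open a gap. Run it as written with HSE-lacZ, comparing each strain with its own mock.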